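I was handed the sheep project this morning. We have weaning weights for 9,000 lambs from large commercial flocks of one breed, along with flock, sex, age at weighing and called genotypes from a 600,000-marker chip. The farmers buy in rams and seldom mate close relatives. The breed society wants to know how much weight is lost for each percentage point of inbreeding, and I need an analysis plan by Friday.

My habit would be to regress weight on F_UNI, but it moves with every chance match between common alleles. If the damaging recessives are rare, that movement is noise, and I would recover only about var(F_ROH)/var(F_UNI) of the slope. Flocks that avoid close matings should suffer most, and extra lambs won't cure it.

So I want F_ROH, the share of the genome in long homozygous runs, where untyped rare alleles are doubled up too. I'll run PLINK's `--homozyg` on unpruned, unimputed calls, starting with a 1.5 Mb minimum, and divide each lamb's total by the sheep autosomal length. Then I'll model weight on F_ROH, flock, sex, age and ten principal components, allowing for relatedness. The society's figure is the slope times 0.01.

That cutoff comes from humans, so I must revalidate it, beginning with whether 1.5–5 Mb runs and longer ones give similar slopes. Reports on these estimators also conflict. I'll put both in one model, and reconsider my rare-allele assumption if F_UNI keeps the effect.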